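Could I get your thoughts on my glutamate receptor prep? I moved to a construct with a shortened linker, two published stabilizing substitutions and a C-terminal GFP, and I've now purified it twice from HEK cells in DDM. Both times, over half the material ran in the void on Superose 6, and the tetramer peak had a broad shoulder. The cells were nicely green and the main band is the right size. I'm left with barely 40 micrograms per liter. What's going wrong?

My best bet is that the receptor is falling apart and aggregating in DDM, which strips the lipids that support the tetramer. Green cells and a correctly sized band show expression, but say little about assembly.

In order of likelihood:

- Extraction is too harsh. Try 1% DDM with 0.2% CHS for an hour at 4°C, then exchange into 0.02% GDN. Include a subtype-appropriate ligand throughout, typically an antagonist for AMPA receptors or glutamate and glycine for NMDA receptors.
- The receptor misassembles in the cells. Drop to 30°C about 12 hours after transduction or transfection, add an antagonist to limit toxicity, and compare harvests at 48 and 72 hours.
- The construct is strained. Restore the linker first, then check that the substitutions were validated in your subunit.
- It aggregates during purification. Finish in a day, include 5 to 10% glycerol, and concentrate in short spins.

Before growing more liters, run GFP fluorescence SEC on small, ultracentrifuged lysates, comparing the new and parent constructs in DDM, DDM/CHS and GDN. Rescue by detergent points to extraction, a better parent implicates your edits, and uniformly poor traces suggest expression. A clean DDM trace puts the damage later in the prep. Heating aliquots for ten minutes at 30 to 55°C will separate close contenders.

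If nothing helps, return to the parent and add the changes individually.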